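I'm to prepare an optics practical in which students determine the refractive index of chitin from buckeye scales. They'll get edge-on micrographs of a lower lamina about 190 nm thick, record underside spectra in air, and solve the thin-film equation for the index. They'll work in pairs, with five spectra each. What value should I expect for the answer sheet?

This exercise leaves just one parameter free in an ideal model. A lone free parameter absorbs everything the model gets wrong, so it can be reproducible without being the real material property. Here that is the index. The class may get about 1.75 instead of 1.56, and I might mark careful work as wrong.

Measured lamina peaks and troughs can be displaced 40–80 nm to the red, just as if the film had 20–25 nm of extra thickness. Tilt and metal coating don't account for that, and I can't offer students a known cause. Other labs don't all agree, either.

Before writing the sheet, I'll pair spectra with sections at several thicknesses on the teaching microscope. Holding the index at 1.56, I'll fit a thickness offset and test it on spare scales. If it holds, I'll put the uncorrected apparent index on the answer sheet and have students discuss the gap, since a correction fitted at 1.56 would only hand them back the value I assumed.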